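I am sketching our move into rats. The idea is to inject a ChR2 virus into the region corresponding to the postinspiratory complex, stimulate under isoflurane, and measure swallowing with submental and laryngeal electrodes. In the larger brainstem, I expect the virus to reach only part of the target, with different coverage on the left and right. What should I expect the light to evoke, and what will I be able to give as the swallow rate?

A swallow is a patterned sequence, in which the submental muscles peak before the laryngeal muscles and the duration holds steady however long the triggering pulse lasts. Two active channels do not tell me that this sequence has run.

In urethane-anesthetized mice with reduced, uneven ChR2 in this region, light can produce a lookalike that peaks in the larynx first and lengthens with the pulse. It probably reflects recruitment of too few neurons, or mainly those on one side. I can't assume that rats under isoflurane do the same, but my expected coverage makes it a risk to check, since it would inflate my rate.

I will begin with water swallows to establish normal peak order with my electrodes. The mouse volume is 0.1 cc, which I will adjust for rats, and I will note any animal that doesn't respond. I won't demand matching burst sizes, as light-evoked swallows in mice are about a third shorter and can be weaker.

Next I will give 25 bilateral pulses each of 40, 80, 120, 160 and 200 ms at random points in the breathing cycle. The mouse setting of 0.75 mW per laser will be my starting power.

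For each event involving both channels, I will take laryngeal peak time minus submental peak time. Then I will graph burst duration against pulse length for each rat. A positive lag in a burst that outlasts short pulses and keeps its length indicates a swallow. A negative lag with increasing duration would show that my rats have the lookalike too.

Afterward, I will count transfected neurons on the left and right and set those counts beside each animal's response types, including any purely laryngeal responses.

My rate will be confirmed swallows divided by pulses delivered, and I will list any reversed responses that follow pulse length separately as ambiguous.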